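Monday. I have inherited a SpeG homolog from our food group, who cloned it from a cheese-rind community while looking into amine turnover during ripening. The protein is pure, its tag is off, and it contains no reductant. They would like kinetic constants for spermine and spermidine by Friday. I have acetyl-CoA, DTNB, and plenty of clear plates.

Ordinarily I would dilute the enzyme in buffer and pipette it in last, but that can make SpeG look about three orders of magnitude less efficient and bend its spermine curve into a sigmoid. Its substrate also binds between subunits, ordering a loop and altering assembly. That may prime it, although the mechanism is unproven. So my enzyme will stay with its polyamine throughout, and acetyl-CoA will go in last.

My buffer will be 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100, without albumin, which could be acetylated. For each polyamine, I will freeze aliquots at −80°C containing 100 µg/mL enzyme and 4 mM substrate. The 40× working stocks get 0.4 mM polyamine, aiming at a final 1 nM monomer for spermine or 2.5 nM for spermidine.

Next I dilute twentyfold into twice each test concentration, reaching 1.5 mM final and counting the 10 µM carryover. I pre-incubate 50 µL per well, trying longer waits until the rates agree, since the required time is unknown.

I start with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 and allow at most five minutes at 22°C. The low-substrate wells could run out, so I will cut time or enzyme to approach 10% consumption. I stop with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. I read at 412 nm against matched enzyme-free blanks and thiol standards.

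Finally, I fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) against polyamine concentration S and compare with n = 1. Millimolar half-saturation or sigmoidal spermine data would send me back to my handling, though spermidine may stay cooperative. This homolog is untested, so I will run unprimed enzyme under identical conditions and give the group both results, with the order of addition.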